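A quick reader credits digestion alone when enzyme-deficient beetle larvae survive better on leaves painted with the missing enzyme. Boiled enzyme gives part of that benefit, however, probably by serving as a readily available meal.

Yeast with faulty lipid synthesis seem to mishandle α-synuclein specifically, if the control is a soluble protein. Yet even a harmless protein forms similar clumps once tethered to membranes. Both comparisons leave the agent's generic effects unmatched.

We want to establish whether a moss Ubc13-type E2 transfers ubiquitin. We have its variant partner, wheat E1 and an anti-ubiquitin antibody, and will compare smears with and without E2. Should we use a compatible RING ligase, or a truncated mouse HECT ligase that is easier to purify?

Withholding a protein removes its presence along with its chemistry, so effects of either get attributed to chemistry.

- **Agent:** fed enzyme, α-synuclein, E2.
- **Weak control:** no enzyme, soluble protein, no E2.
- **Matched control:** boiled enzyme, tethered protein, catalytically dead E2.

Here an inactive E2 could look active. One truncated HECT, GST-HUWE1, can give an E2-dependent smear with an unchargeable variant. For the mouse ligase, that is only a suspicion.

Choose the RING, which relies on the E2's chemistry. Compare equal amounts of wild type and catalytic cysteine-to-alanine mutant, which should give no smear. Boiling won't serve here, because the control must stay folded. Confirm a reduction-sensitive E2–ubiquitin thioester without ligase or partner. Then run ligase assays with and without partner, checking for monoubiquitination and free chains before declaring inactivity.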